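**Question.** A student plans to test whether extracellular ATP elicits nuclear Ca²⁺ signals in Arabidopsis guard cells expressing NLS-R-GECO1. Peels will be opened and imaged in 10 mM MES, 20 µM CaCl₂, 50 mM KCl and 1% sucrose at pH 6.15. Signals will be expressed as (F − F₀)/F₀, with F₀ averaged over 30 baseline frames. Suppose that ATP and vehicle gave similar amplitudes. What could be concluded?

**Model answer.** Every value is scaled to a reference whose inactivity has been assumed. When such a reference shares the behaviour under study, the calculation removes part of the real effect. For example, dextran is used as a passive marker in worm embryos, but for unknown reasons it concentrates around the division spindle. Proteins that truly concentrate there can seem not to when divided by it.

Here the reference is fluorescence in opening buffer, in which guard cell nuclei are not at rest. Their fluctuations raise F₀, compress amplitudes and put peaks into the vehicle traces. The student could conclude only that ATP added nothing detectable to an ongoing signal. A claim that nuclei do not respond to ATP might be a false negative.

The fluctuations are driven by the 20 µM CaCl₂, and 50 mM KCl does not silence them. The student should open stomata in the complete buffer, but collect the 30 baseline frames in the same buffer without added CaCl₂. ATP or vehicle should follow in that solution for 45 minutes, and then 100 mM CaCl₂ for five minutes to prove that the sensor works. Vehicle traces should be flat. Because ATP might require external calcium, a negative result also calls for comparing ATP plus calcium with calcium restoration alone.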